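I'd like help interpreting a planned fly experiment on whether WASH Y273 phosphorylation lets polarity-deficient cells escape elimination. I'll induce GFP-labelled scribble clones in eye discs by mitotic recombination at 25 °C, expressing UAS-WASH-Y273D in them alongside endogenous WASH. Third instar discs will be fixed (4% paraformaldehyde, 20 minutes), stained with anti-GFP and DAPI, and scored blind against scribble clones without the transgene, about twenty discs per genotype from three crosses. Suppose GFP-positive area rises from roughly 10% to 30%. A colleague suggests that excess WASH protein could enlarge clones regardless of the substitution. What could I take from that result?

The obvious reading is that mimicking phosphorylation at Y273 protects scribble cells from elimination. A rise from 10% to 30%, scored blind in about twenty discs per genotype and consistent across three crosses, would be convincing evidence that the transgene increases the amount of mutant tissue.

However, your comparison changes two things together: the amount of WASH and the residue at position 273. For your colleague to be right, extra WASH would only need to be active enough to affect clone growth or survival, and that is quite plausible. GAL4-driven expression commonly exceeds endogenous levels by a wide margin, and WASH controls endosomal actin and receptor recycling, which can alter the signalling that decides whether these cells survive. Its dependence on partner subunits might limit the effect of extra protein, but the excess could also sequester those partners. The size of the effect doesn't distinguish these explanations, because a modest survival advantage compounded over several days could triple clone area. Your control has no extra WASH, so it cannot separate them either.

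Add scribble clones expressing wild-type UAS-WASH and UAS-WASH-Y273F, with all three constructs at the same landing site and protein levels checked. If Y273D clearly exceeds both, the substitution matters. If wild type and Y273D both enlarge clones but Y273F does not, that supports a role for the tyrosine, consistent with the wild-type protein being phosphorylated. If all three reach about 30%, excess WASH is the likely explanation. Cleaved Dcp-1 staining and Y273D expression in otherwise normal clones would then help distinguish escape from elimination from a general growth effect.

As planned, your colleague's objection holds. You could conclude that overexpressing WASH-Y273D increases scribble clone area, but you could not yet credit the substitution or phosphorylation at Y273.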